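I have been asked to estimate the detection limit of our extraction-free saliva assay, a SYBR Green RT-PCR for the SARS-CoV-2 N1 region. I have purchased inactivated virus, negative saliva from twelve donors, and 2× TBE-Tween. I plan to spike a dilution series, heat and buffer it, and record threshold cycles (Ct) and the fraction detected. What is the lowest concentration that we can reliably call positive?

My instinct is to vortex each tube as I load it, but that could make the limit look worse than it need be. In this kind of spiked saliva, resuspending sediment raises Ct, and some positives disappear altogether.

I'll heat 40 µL at 95 °C for 30 minutes, mix in 40 µL of buffer, and leave the tubes at room temperature for at least five minutes. Then I'll take 5 µL of supernatant into 15 µL of master mix. Any tube I disturb gets to settle again.

Labs differ on this effect, so my first plate will test it here. I'll spike each donor's saliva at about a million genome copies per mL, process and split it, and run freshly mixed and settled portions in replicate. Repeatably later or absent Ct values with mixing, even in a few donors, mean we're affected.

Even after settling, roughly one spiked saliva in ten reads negative despite RNase P amplification. I'll therefore keep the donors separate, count their misses, and estimate the limit from settled supernatants.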